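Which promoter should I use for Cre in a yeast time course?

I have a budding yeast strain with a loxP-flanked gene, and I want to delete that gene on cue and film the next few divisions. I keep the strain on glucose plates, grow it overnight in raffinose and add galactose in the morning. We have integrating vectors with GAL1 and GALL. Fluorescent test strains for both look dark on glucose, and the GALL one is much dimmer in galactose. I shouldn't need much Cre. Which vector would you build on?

Most people would reach for GALL, expecting a weaker promoter to make less Cre overnight. I would use single-copy, full-length GAL1. GALL is about 50-fold weaker when induced, yet it leaks more in raffinose, and any cell that recombines overnight passes the deletion to its descendants.

Your plates hide the difference because glucose adds repression through Mig1. In raffinose, silence depends on Gal80 inhibiting Gal4, and complete inhibition needs two adjacent Gal4 sites. GALL keeps only one of that pair, which is the probable cause of its leak.

Rankings can shift with strain and construct, so check yours.

1. Integrate each promoter driving the same fluorescent protein, and verify that there is one copy. Leave off any degron, since rapid turnover hides weak leak.
2. Measure steady-state fluorescence in glucose and, most importantly, in your overnight raffinose medium. Measure fully induced GAL1 too. From each reading, subtract that of reporter-free cells in the same medium.
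3. Calculate leak as corrected uninduced signal divided by corrected, fully induced GAL1 signal. Use that denominator for both promoters.
4. Film induction and shutoff in single cells with a destabilized reporter, and take the tightest promoter that is fast, strong and uniform enough. Expect GALL to fluctuate and to fade after about 1.5 hours.

If GAL1 makes too much Cre, try a shorter galactose pulse or a destabilized Cre.

Then test the real strain, because fluorescence does not give a recombination rate, and even a dark culture can contain rare deletions. Maintain it on glucose, and score the fraction of recombined cells after raffinose growth and in an uninduced control at your last time point. If that fraction is too high, shorten the raffinose step or add a second control over Cre activity, such as an estradiol-dependent fusion.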